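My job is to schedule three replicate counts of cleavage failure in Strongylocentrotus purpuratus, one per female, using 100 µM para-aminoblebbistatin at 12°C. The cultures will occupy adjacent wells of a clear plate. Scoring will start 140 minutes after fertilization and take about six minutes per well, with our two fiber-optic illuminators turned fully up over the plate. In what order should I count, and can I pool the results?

Order matters if measuring one sample also acts on those still waiting. Where an inhibitor is vulnerable to the conditions of measurement, its effect fades along the queue, and waiting time masquerades as biological variation.

My lamps cover all three wells. The second would have six minutes of exposure before I reached it, and the third twelve. Even the first could change as I counted. I might blame the last female for resistant eggs, and pooling would understate the block. Shuffling the order would merely spread the error around.

Those waits are long enough, because 5–7 minutes of intense white light can restart furrowing, sometimes through to full division, in embryos still bathed in this supposedly photostable drug. It's probably being inactivated, though I can't exclude heat.

I'll use three separate foil-covered dishes, each timed from its own solvent-treated siblings. Thirty minutes after each control divides, I'll fix the matching treated culture under dim light. Then I can count in any order, score furrows and completed divisions separately, and combine the three females as independent replicates.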